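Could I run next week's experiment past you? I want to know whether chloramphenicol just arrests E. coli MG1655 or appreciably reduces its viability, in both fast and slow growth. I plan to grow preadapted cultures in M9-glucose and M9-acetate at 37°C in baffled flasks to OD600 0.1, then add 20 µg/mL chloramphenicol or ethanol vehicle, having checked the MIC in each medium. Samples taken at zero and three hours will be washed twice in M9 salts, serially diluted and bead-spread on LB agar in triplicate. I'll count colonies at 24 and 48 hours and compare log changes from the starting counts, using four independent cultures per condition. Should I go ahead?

We are comparing each culture with its own starting count, so we need to ask whether anything besides death could change colony recovery over three hours. Drug carryover is the first candidate, since only the treated cells bring chloramphenicol toward the plate. But it binds ribosomes reversibly, and two washes followed by serial dilution should leave it far below an inhibitory concentration. Treated cells may restart slowly, which the 48-hour count allows for.

Washing loses cells, and the dense vehicle cultures may pellet more efficiently than the sparse starting ones. Our key comparison, though, is between starting and arrested cultures, which will be at broadly similar densities. Chloramphenicol also should not produce the fragile filaments that would make spinning and spreading selectively damaging. Moving to LB is a bigger nutritional jump for acetate-grown cells, but their baseline samples make the same jump, and we have no strong reason to expect it to kill arrested cells.

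Could continued division hide some killing? Cells close to dividing can finish after translation stops, probably more of them in glucose. As a rough estimate, that adds a tenth or two of a log, which matters for a subtle difference between media but would not conceal a substantial loss of viability. Three hours also spans fewer normal doublings in acetate, so the result describes equal exposure time, which suits the question. The vehicle cultures should still grow measurably in both media, and the MIC checks address whether the dose is inhibitory in each.

I am fairly confident that none of these risks is large enough to mislead us, so go ahead as planned. Roughly steady counts alongside growing controls would support arrest, while a fall approaching a log or more would indicate appreciable loss of viability at this dose and duration.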